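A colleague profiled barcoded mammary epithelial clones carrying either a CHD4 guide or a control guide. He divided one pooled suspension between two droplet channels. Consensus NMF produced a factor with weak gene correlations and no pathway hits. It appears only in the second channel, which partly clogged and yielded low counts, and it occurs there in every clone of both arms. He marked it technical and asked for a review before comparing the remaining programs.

A hasty report that CHD4 loss makes cells more variable would turn a bad channel into biology. The technical label is correct.

An incoherent, unannotated factor can represent variability when perturbed cells each derepress different genes. One would then compare cell similarity and clone dispersion with shuffled-data factors, seek independent chromatin evidence, and allow for different genes on replication. But such variability belongs to the cells before they are loaded, so it would appear in both halves of one suspension. This factor is confined to the clogged channel and includes the controls. There is no reason to run shuffles or order ATAC to explain it.

He should continue with ordinary quality control and analysis.

1. Plot total counts, detected genes and mitochondrial fraction by channel, and keep these plots with the factor's usage to document the decision.

2. Review cell calling, ambient RNA and doublets separately for each channel. Apply the same quality rules to both guide arms.

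3. Remove failing cells. If the second channel is poor throughout, exclude it entirely. The first sampled the same pool, so the main cost is fewer cells per clone.

4. Recount the cells in each clone and set aside clones too sparse to summarize. Check that losses are comparable between arms.

5. Reselect variable genes and rerun consensus NMF on both arms together. Choose the rank again, since the artifact occupied a component, and normalize usage to sum to one per cell.

6. Annotate the programs from their leading genes and enrichment. Leave any remaining channel-specific factor out of the biological interpretation.

7. Compare median usage between arms with clones as the replicates, correcting for the number of programs tested. If both channels are retained, account for channel and confirm that the conclusions hold in the first alone.

His methods section should record the clog, the exclusions and the reason the factor was classed as technical.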